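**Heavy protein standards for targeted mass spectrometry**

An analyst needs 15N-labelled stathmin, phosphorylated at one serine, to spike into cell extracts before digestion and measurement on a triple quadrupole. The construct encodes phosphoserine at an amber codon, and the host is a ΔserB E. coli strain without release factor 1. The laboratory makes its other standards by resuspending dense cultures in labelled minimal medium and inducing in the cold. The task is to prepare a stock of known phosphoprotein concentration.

This standard needs a different culture routine. With no release factor to terminate at amber, failed phosphoserine insertion gives full-length chains carrying another amino acid. Dense, cold cultures can yield plenty of protein of which only a tenth is phosphorylated. Calibrating by total protein would then inflate the amounts reported in the extracts.

Seed complete labelled medium directly with one hundredth of its volume of non-inducing overnight culture. Shake at 37°C, add 1 mM IPTG at OD600 0.6–0.8, and keep the culture warm. Reduce the temperature towards 25°C only if the product is insoluble.

Resolve the purified standard and an unphosphorylated control on a Phos-tag gel, then calculate from the band intensities:

Phosphoprotein concentration = total concentration × shifted / (shifted + unshifted).

Allow for 10–20% unmodified material even at 37°C. That expectation has a narrow basis, so measure each batch. Mass spectrometry helps identify the remainder: phosphate loss leaves serine, 80 Da lighter, while misreading typically leaves a different residue, such as glutamine.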